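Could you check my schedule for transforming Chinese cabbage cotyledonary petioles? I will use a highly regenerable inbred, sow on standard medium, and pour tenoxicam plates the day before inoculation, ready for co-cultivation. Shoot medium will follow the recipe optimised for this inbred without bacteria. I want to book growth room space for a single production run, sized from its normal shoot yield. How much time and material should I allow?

The usual worry is a recalcitrant genotype, but your inbred regenerates well.

The weakness is that your calendar treats everything before the challenge as routine, and assumes normal performance after it. Stress can change a tissue's output and requirements, and the chance to protect it may come earlier than expected.

Infection can remove roughly 30–70% of shoots even in good genotypes. Tenoxicam won't offset that during co-cultivation or shoot induction, probably because defences need to be reduced beforehand. Your booking would be too small, and by the time you poured those plates the useful stage would be nearly over.

Have the tenoxicam ready before sowing, at 50 µM in the germination medium and nowhere else. Then book a pilot of about six weeks, covering germination, three days of co-cultivation and 25–30 days of shoot induction. Use it to compare your NAA concentration with several higher ones on inoculated explants, holding cytokinin constant, since infection raises the optimum. Include solvent-germinated controls, ideally three replicates of 50 explants, because the expected gain of about a third rests on little evidence. Size the production run from the positive shoots per explant in the best pilot treatment.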